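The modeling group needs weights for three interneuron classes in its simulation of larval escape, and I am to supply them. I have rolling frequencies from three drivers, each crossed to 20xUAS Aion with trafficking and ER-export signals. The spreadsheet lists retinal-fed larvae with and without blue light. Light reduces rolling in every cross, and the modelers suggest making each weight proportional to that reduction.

Those weights assume that every unlit group is normal, and this spreadsheet cannot tell me that. Aion with these signals can depress behavior at 20xUAS without activation. If one driver expresses it especially strongly, its neurons could be partly disabled already. Light would have little left to remove, and I might give the most important class the smallest weight.

Before sending numbers, I need driver-only and effector-only larvae tested alongside each unlit, retinal-fed cross. Crosses that match their controls can stay, since high expression is not always harmful. For any that differ, I will rule out light leaks and repeat the test after closing the channel at 595 nm. If that fails, I will remeasure with 5xUAS Aion at the same landing site. That is the better starting level for this construct, although it is supported in just one neuron type. KCR1, if we switched, would start at its validated 20xUAS.

No general correction factor exists. I will calculate weights once each cross has a normal baseline, recovers after closing, and shows adequate inhibition beside GtACR1 under the same driver.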